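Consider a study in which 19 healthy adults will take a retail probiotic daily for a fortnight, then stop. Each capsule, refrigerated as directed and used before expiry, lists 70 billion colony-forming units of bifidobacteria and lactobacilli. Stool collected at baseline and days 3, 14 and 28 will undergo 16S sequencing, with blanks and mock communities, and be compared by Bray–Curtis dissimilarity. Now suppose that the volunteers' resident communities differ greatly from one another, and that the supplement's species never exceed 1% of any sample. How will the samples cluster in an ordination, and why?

I start with what Bray–Curtis responds to, which is differences in abundance, dominated by the common taxa. On relative abundances, adding organisms that make up at most 1% of a sample directly shifts it by at most about 0.01. Unrelated adults often differ by roughly 0.5 or more at fine taxonomic resolution, and ordinary fluctuation within one person also far exceeds 0.01.

Does the sequencing suit this material? It assumes that cells lyse and their genes amplify comparably. Stool is a standard substrate, but bifidobacteria and lactobacilli have tough walls, and some primers underdetect bifidobacteria. The undercount would have to be enormous to hide something rivaling the differences between people, and mock communities containing these groups would expose it.

I also wonder whether the capsules deliver fewer live cells than labeled. Refrigeration and use before expiry make a severe loss unlikely, and even a full dose is small beside tens of trillions of resident bacteria. Viability could affect how I interpret a lack of biological response, but it would hardly alter the clustering. For that, the supplement would have to reorganize the residents drastically, which is unlikely in healthy adults over a fortnight.

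I therefore expect the samples to cluster by volunteer, with each person's four time points close together and no shared separation by day, although some people will overlap in two dimensions. Stable, individual resident communities dominate the distances. The supplement's species may rise on days 3 and 14 and fade by day 28, but seeing that requires tracking them specifically.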